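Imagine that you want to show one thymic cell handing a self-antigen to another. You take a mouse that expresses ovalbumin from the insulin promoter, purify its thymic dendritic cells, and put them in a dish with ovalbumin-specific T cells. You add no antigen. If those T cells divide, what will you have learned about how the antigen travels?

A T cell sees the same peptide whether the dendritic cell made it or borrowed it. So you must check who expresses the gene. Sort the subsets and run RT-qPCR, controlling for background and epithelial carryover. In RIP-OVAhi mice, only mature medullary epithelial cells are positive, as you'd expect. In RIP-mOVA, several antigen-presenting subsets are, maybe through antisense RNA, maybe through real expression. If your presenting dendritic cells are negative, conclude that they borrowed the antigen. If they're positive, rule out sense RNA or change models before you say so.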